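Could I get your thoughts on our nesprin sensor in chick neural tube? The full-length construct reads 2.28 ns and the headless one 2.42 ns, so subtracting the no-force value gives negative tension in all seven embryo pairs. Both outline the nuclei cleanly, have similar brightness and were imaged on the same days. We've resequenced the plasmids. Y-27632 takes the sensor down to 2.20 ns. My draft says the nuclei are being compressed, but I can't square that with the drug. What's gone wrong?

Most likely the headless construct isn't a valid zero for your sensor. Truncated controls usually read shorter, but with nuclear envelope sensors in embryos the order can reverse even when the sensor works. Y-27632 shortens the lifetime by 80 ps, just as it should if the sensor is under tension, and the relaxed sensor then sits 220 ps below the supposed no-force value. I'd drop the subtraction and take compression out of the draft, since these modules aren't calibrated to report it.

The cause of such offsets is uncertain, but I'd consider three explanations.

1. Removing the head may change the module's conformation or surroundings, or allow unintended attachments, and so alter its resting FRET. Different donor-only lifetimes would implicate the environment, while an offset that persists without intermolecular FRET suggests conformation, attachments or acceptor maturation. A full-length sensor with point mutations that disable actin binding may be a better control, but needs validating too.
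2. The full-length sensor may have more intermolecular FRET. Actin binding could cluster it, and similar brightness doesn't mean similar packing at nanometre scales. Co-electroporate donor-only and acceptor-only versions of each construct, and compare with the donor-only version alone. Extra shortening in the full-length pair would confirm this. Lower the DNA dose and use that pair to estimate the remaining contribution.
3. The two may pick up different amounts of background or cleaved sensor. Your clean outlines and matched brightness make this less likely, but a GFP blot would reveal fragments, and identical tight envelope masks will limit their contribution. Keep any fast autofluorescence component out of the reported lifetime.

The quickest next experiment is to treat both constructs with Y-27632, alongside vehicle controls, and then with latrunculin at a few micromolar. Image the same regions before and after, at constant temperature. If headless stays near 2.42 ns while the sensor falls to a plateau, you have good evidence for actin-dependent load, though some force may remain at that plateau. If headless also falls, that part of the response may be independent of load. Bear in mind that the drugs could alter clustering too, which the mixed pair will test.

Even without new constructs, you can report relative tension by comparing the full-length sensor between treatments or regions, with embryos as replicates. Check that headless stays constant across those regions, since shared shifts suggest an artefact. Show the headless offset openly, and avoid converting to piconewtons.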